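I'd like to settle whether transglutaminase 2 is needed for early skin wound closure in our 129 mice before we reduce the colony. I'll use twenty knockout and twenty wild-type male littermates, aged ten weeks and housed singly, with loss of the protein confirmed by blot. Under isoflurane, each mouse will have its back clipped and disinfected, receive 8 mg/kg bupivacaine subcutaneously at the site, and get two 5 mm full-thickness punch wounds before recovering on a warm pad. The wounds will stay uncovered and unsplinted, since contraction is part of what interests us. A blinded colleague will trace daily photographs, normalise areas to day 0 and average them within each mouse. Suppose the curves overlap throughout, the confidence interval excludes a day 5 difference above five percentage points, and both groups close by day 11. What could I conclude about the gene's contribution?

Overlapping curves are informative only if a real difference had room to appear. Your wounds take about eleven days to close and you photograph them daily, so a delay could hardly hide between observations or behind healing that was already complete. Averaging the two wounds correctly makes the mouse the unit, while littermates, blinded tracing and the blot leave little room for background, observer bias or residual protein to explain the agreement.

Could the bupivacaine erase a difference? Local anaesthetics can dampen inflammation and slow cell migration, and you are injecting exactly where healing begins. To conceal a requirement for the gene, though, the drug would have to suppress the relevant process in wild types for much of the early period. The numbness lasts only hours, but it has been found experimentally that the effect on closure can persist for days, which the drug's duration would not lead you to expect. Local bupivacaine can slow wild types enough to remove their lead over a mutant, with every wound still closing on time. The mechanism is untested and results differ between laboratories, so this is a possibility to check in your mice. If it happened, your narrow interval would be a precise measurement of a masked difference.

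You could conclude only that no difference was detected under local bupivacaine, leaving the gene's contribution unresolved. To settle it, randomise each genotype concurrently to bupivacaine or saline at the site. Agree alternative pain relief with your vet and give it to all four arms, since it too may affect healing. Compare the genotype gap over days 0 to 5 between treatments, with a confidence interval on that contrast. Slower wild types and a smaller gap under bupivacaine would indicate masking. Keep enough of the colony to complete that comparison.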